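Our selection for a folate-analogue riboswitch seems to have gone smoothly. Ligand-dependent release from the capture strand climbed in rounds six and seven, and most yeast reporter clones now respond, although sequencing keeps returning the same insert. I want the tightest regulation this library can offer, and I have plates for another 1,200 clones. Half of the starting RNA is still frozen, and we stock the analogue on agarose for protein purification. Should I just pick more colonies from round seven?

A capture pool contains mainly those RNAs that could hybridise to the capture strand. Any aptamer that tucks its docking sequence inside its fold tends to leave in the washes, even if it is your finest regulator. More round-seven colonies will mostly repeat your insert.

Thaw the starting RNA for column SELEX, provided the agarose linkage leaves the binding groups exposed. In each of about ten rounds, remove blank-resin binders, load the ligand column, rinse with twelve column volumes and recover RNA with roughly 500 µM analogue. Wash harder once enrichment appears, and freeze a sample each time.

After presorting for ligand-free expression, test about 100 clones apiece from rounds six, eight and ten. Spend your other 900 on the last two pools, however unresponsive they seem overall. Rank individual clones by normalised fluorescence without analogue divided by that with it, and retransform the standouts.

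How often this uncovers the winner is unknown. A hybridisation assay on each new hit will tell you whether capture was likely to miss it.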